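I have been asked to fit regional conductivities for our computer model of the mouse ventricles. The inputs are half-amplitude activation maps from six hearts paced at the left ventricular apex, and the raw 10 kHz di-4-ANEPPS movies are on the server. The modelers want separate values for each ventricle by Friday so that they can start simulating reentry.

The fit will turn any timing bias into a tissue property, so I need the movies first. Over the thin right wall, a fast upstroke often continues into a slow climb, probably from septal fluorescence. That extra amplitude delays the halfway crossing by around 2 ms. The optimizer would lower conductivity to match, possibly creating a substrate for reentry that these hearts never had.

I'll map upstroke shapes from barely filtered traces and see whether the two-phase pixels are also the late ones. Then I'll retime all pixels at the Savitzky–Golay derivative maximum, using the shortest stable window and verifying that it sits on the first rise. A map of old minus new times will show where the inputs depend on the criterion.

I'll fit both versions and hand over both. About half the bias can survive retiming, though that estimate is too weakly supported to subtract. A residual millisecond in two-phase tissue gets no conductivity reduction unless unipolar electrograms, timed at their steepest downstroke, confirm it.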